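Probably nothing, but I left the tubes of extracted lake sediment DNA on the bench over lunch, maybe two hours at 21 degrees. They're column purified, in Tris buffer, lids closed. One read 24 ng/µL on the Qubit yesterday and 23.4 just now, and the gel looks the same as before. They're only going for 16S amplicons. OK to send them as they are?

Yes, send them as they are. Column-purified DNA in Tris is stable for far longer than two hours at 21 degrees. The change from 24 to 23.4 ng/µL is only 2.5%, well within normal Qubit and pipetting variation, and the unchanged gel agrees. Put them back in the freezer until they ship, and pack them as the facility asks.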